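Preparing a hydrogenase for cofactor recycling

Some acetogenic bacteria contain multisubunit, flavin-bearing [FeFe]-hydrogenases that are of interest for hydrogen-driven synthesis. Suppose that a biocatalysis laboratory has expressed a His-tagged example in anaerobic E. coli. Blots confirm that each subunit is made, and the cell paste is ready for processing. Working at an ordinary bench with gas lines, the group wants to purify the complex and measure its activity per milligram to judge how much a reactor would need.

The way the cells are opened can change that estimate by more than an order of magnitude. Detergent cocktails appeal because the vessel stays closed, yet they can deliver purifiable enzyme that scarcely works. Sonication in a protective buffer is the better default, and simple gas handling can control oxygen adequately.

Cells are suspended in nitrogen-saturated 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide, with lysozyme and DNase I. The material is kept under argon and below 10 °C. Five-second pulses at about 20% amplitude alternate with equal rests until protein release plateaus. Sealed, cold centrifugation and prompt nickel chromatography follow. Both extract and eluate are assayed for hydrogen-dependent benzyl viologen reduction, although cofactor recycling needs its own assay.

The evidence is limited to one enzyme and the mechanism is unresolved, so buffer and sonication belong together. Splitting a pellet between methods with matched additives reveals whether detergent is tolerated. Fresh dithionite reportedly stabilises some hydrogenases, so buffers with and without it should also be compared, once resin compatibility is established.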